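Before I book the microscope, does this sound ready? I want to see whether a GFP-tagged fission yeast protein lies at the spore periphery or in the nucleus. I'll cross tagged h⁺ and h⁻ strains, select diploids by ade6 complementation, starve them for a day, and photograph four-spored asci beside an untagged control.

Your selection won't make every cell behave alike, and a mixed population causes trouble whenever nonparticipants contribute to the measurement. Diploids made this way include cells that express one mating type or mate, probably through mat1 switching. In bulk DNA profiles, these can imitate arrest or inflate the higher peaks, which is why such work needs nonswitching H1Δ17 parents and double antibiotic selection.

Your culture may well contain them too, but you are asking where a protein sits inside spores that have already formed. Cells that never start meiosis supply no spores to score, and any that mate and then sporulate still carry your tag. Neither changes the answer. Make the diploids as planned and book the microscope.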